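A glance at next-day colour would suggest that all large doses of lysine hydrochloride quench the cross-linker glutaraldehyde equally well. They reach the same endpoint, but my reading says colour develops fastest at an intermediate dose, probably because extra salt slows the reaction.

Spinning blood for a sphingosine 1-phosphate assay also has a best middle setting. Gentle spins leave platelets full of the lipid, while prolonged hard ones raise it slightly again, possibly from red cells. In neither case is the maximum safest.

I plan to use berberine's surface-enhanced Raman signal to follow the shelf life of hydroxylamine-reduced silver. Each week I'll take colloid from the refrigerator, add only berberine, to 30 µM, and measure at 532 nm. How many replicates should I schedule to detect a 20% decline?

Before counting replicates, I notice another forceful setting chosen without comparison, where the output may already have turned downward. Berberine is my lysine or spin, and enhancing aggregates are its product. I'd spend months following an unnecessarily weak signal, and underrate the colloid throughout.

Berberine's signal on this silver crests narrowly near 1 µM, drops severalfold at 10–100 µM, and is lost at 0.1 µM. Coverage calculations and visible clumping won't find the crest, but the strongest extinction near 700 nm is a good guide. I'll switch to 1 µM, log that band, and read immediately. Repeat spectra scatter by 5–10%, so I'll pilot five independent mixtures and set the weekly number from their variation.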